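A microbiologist naturally takes clear medium to contain few bacteria. That habit comes from broth. Around swimming Bradyrhizobium colonies, clear soft agar can hold a hundred times the predicted population, possibly because a hazy layer masks cells and some swim ahead of the visible edge.

A mouse geneticist may similarly regard a vector dose as low because ordinary gene delivery uses far more. When used to seed a few brain vascular lesions in newborns, it yields dozens, since rare events suffice and newborn vessels are perhaps unusually vulnerable. Both scientists have mistaken a local scale for a universal one.

**Worked case**

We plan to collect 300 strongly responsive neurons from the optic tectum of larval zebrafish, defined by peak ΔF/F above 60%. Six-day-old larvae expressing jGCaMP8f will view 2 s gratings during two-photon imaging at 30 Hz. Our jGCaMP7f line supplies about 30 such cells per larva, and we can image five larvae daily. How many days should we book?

The obvious answer, two days, uses a yield established in another class of specimen. Such estimates reproduce the source's behaviour whether or not the new class shares it. Here the 60% criterion resembles the broth's visibility threshold: its meaning depends on what is being viewed. If peaks are smaller, the booking will end with too few cells, and the new line may seem unhealthy.

There is reason to suspect this. In anaesthetized mouse V1 with this stimulus and frame rate, jGCaMP8f reaches about 0.4 times the jGCaMP7f peak, notwithstanding its larger single-spike response. Short peaks escape sampling, and summation is probably weaker. The factor need not hold in fish, so first image several healthy larvae from each line under the intended settings. Rescale the criterion by the measured amplitude ratio, count qualifying jGCaMP8f cells per larva, and book from that yield.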